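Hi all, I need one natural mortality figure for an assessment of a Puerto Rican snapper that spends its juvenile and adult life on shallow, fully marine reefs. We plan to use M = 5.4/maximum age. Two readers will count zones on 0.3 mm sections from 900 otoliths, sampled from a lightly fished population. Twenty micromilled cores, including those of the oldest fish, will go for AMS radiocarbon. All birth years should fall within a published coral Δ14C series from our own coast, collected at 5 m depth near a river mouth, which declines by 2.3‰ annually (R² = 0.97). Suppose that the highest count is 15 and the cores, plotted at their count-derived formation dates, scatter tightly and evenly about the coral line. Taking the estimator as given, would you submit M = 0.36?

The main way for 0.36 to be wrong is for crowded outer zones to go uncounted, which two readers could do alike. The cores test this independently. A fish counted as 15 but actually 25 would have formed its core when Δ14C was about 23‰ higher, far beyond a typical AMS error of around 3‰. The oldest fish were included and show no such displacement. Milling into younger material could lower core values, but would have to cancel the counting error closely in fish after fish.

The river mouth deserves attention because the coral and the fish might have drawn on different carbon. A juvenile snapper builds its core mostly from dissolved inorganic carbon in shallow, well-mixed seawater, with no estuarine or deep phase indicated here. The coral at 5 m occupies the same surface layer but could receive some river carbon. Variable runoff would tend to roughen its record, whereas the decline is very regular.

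Regularity, however, says nothing about the level of the line. On a straight decline, a steady offset is indistinguishable from a shift in every date. A coral reading high would conceal a shared undercount, and one reading low would conceal an overcount. Tight scatter argues against errors that grow with age, but would survive the same zones being missed in every fish. The match therefore validates the counts only if the offset is independently known to be small.

Reasoning gives neither the sign nor the size of any offset. Limited experimental evidence suggests that a coral can read about 5‰ above local fish, even near a river, for reasons that remain uncertain. If that applied here, 5 divided by 2.3 would mean about two missed years, a maximum age of 17 and M near 0.32. This particular coral may differ, so that figure cannot serve as a correction.

M = 0.36 should not be submitted yet. About ten local age-0 otoliths with known capture dates, spread across the years when the cores formed, should first go for AMS, each dated to the midpoint of its growth. If they fall on the coral line, 0.36 stands. Otherwise the line should be shifted by the measured offset and the maximum age reassessed.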